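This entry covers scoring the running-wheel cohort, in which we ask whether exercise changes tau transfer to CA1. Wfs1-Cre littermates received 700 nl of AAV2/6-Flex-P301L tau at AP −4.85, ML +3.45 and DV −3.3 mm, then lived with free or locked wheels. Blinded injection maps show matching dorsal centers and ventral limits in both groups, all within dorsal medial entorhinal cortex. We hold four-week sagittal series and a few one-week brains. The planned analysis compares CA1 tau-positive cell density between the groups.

1. Keep the planned comparison. Placement complicates this model when injections reach more ventrally, because around DV −3.7 mm even Wfs1-Cre mice show dentate spread with weaker CA1 labeling. The evidence for that shift is limited, but it could imitate a benefit of exercise. Our maps show uniformly dorsal injections, so CA1 is the right readout and no split by depth is needed.

2. Code the slides and select matching sections from about 0.9 to 3.2 mm lateral. Coding hides the housing condition, and matched sampling keeps anatomical differences out of the comparison.

3. Stain for human tau with both groups in every batch, and keep the imaging settings fixed. Otherwise, staining variation could look like an effect of running.

4. Outline CA1 and the dentate gyrus, and count somata with at least twice the signal of negative neurons in the same image. Counting only cell bodies avoids scoring incoming entorhinal axons as recipients.

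5. Divide each subfield's total count by its sampled area in each mouse, which allows for unequal amounts of tissue. Record CA1 density minus dentate density as a description of selectivity. It should be positive with these placements.

6. Examine the one-week brains. Tau should still be largely confined to entorhinal neurons, as expected if the later hippocampal signal arrives by transfer.

7. Run in situ hybridization for transgene RNA on neighboring four-week sections. CA1 neurons express Wfs1 and can make human tau if virus reaches them. Expect RNA-positive cells to amount to only a small fraction of the tau-positive count.

8. Compare CA1 density between the free-wheel and locked-wheel groups, and report the difference with its confidence interval. Use one value per mouse and account for shared cages, because sections from one animal are not independent and cage mates share a wheel.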